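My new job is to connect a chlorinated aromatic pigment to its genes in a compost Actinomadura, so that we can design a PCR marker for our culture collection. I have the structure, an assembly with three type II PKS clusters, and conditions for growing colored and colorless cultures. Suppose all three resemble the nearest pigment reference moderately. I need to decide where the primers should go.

Normally I would take the highest core-gene score, but at moderate identity that could give me a marker for the wrong pathway. The real griseusin cluster in a Streptomyces genome can be outscored on every core gene, with a structural relative's cluster appearing only in the rival's top hits. I'm working outside that genus, and other labs' results are mixed, so I'll check directly in this Actinomadura.

Chlorine is my distinctive decoration. It seems worth searching the full assembly by tblastn with characterized halogenases that act on similar aromatics. Around the best hits, I'll look for a ketosynthase, chain length factor and acyl carrier protein. If just one locus has everything, I'll tentatively credit it with both backbone and chlorination. If several carry such halogenases, this clue won't separate them.

Next I'll compare all three ketosynthase transcripts by RT-qPCR in matched colored and colorless cultures. A locus that alone climbs with the pigment is the likely source, and that is where I'll place my first primers.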